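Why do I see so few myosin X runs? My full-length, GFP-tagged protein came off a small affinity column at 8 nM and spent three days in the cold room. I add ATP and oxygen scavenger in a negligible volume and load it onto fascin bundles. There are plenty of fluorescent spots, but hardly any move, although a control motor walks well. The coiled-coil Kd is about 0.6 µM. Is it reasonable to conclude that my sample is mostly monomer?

Calculate the equilibrium fraction at your loading concentration. With C = 8 nM and Kd = 600 nM, free monomer is M = (Kd/4)(√(1 + 8C/Kd) − 1), or 7.8 nM. Only about 2.5% of chains are paired.

That calculation can undercount dimers when a stock well above Kd has just been diluted, because existing pairs take time to separate. Your protein has sat at 8 nM for days, so there is no concentrated stock to carry pairs over from. Yes, it is mostly monomer, and scarce runs are expected.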